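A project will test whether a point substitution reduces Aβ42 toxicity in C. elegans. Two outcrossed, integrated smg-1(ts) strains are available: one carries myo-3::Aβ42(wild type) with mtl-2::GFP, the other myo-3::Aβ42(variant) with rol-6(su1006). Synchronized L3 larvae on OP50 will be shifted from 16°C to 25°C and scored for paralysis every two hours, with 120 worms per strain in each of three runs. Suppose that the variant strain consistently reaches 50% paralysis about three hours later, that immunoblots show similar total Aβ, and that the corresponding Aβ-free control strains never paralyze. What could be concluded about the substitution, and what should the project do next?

A three-hour delay that recurs across three runs of 120 worms is unlikely to be counting noise. Both strains are outcrossed, which reduces concern about unlinked mutations, and similar total Aβ argues against a gross expression difference. I would believe that these strains differ.

But time to paralysis works as a toxicity measure when the animals start with the same movement and body mechanics, as when one strain is split between drug and vehicle. Failure to move then marks about the same degree of muscle damage in each group. Here, the wild-type Aβ strain has an intestinal fluorescent marker and crawls normally, while the variant strain has rol-6(su1006), which twists the cuticle and the attached muscles into a helix. The marker alters the very behavior being scored. A weakening roller could cross the scorer's threshold at a different time from an equally damaged crawler. I cannot predict the direction or size of that effect, and every variant animal carries it.

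The Aβ-free controls seem at first to answer this, yet they show only that neither marker causes paralysis alone. Animals that never approach the endpoint cannot reveal whether rolling shifts its timing once Aβ is damaging muscle. More replicates would sharpen the same confounded comparison, and blinding cannot hide which worms roll. Nor can the marker be crossed away, since it is integrated with the transgene.

The result is therefore compatible with reduced toxicity, but cannot assign the delay to the substitution. Separate integration sites add a further ambiguity, which rebuilding can address at the same time.

I would remake the variant with mtl-2::GFP in the same smg-1(ts) background, and repeat the comparison using two or three independent, outcrossed integrants with Aβ levels comparable to the wild-type strain. If the delay persists across those lines, the project can reasonably conclude that the substitution reduces toxicity in this model. If it disappears or varies from line to line, the original difference should be put down provisionally to the marker or the insertion.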